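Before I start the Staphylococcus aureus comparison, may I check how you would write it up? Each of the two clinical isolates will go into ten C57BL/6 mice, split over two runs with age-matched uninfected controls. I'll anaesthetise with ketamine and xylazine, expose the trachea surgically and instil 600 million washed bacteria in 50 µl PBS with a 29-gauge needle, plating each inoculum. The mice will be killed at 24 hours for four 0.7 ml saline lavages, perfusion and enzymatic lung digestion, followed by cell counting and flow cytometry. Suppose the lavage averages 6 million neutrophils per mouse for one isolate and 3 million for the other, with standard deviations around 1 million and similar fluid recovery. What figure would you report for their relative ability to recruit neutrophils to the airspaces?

Let's put 6 million over 3 million on the board, which gives two, and ask what could distort it.

First, we have cut down to the trachea and put liquid into the lung, and both can recruit some neutrophils. If that background were shared, the bacterial ratio would be six minus the background over three minus the background. It would take a million neutrophils from the procedure alone to move us from 2 to 2.5. Untouched airspaces contain almost none, and a clean 50 µl PBS instillation should bring roughly tens of thousands, perhaps a hundred thousand. Even the higher figure gives only 2.03. Giving the uninfected controls the same surgery and PBS will document this, but it should not change our answer.

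Second, lavage recovers only some of the cells, and a heavy staphylococcal dose can damage neutrophils or leave them stuck in consolidated lung. To erase the difference, one isolate would have to halve the recoverable fraction relative to the other. Four washes with similar fluid return make a mechanical explanation unlikely, and nothing described suggests that much selective destruction. We also have the lung digests and flow data to show whether cells were retained in tissue or dying.

Now we can add the uncertainty. With ten mice per isolate and standard deviations of 1 million, each mean has a standard error of about 0.32 million. That gives a rough 95% confidence interval of 1.6 to 2.6 for the ratio, assuming the two runs agree.

We would report that the first isolate recruited about twice as many neutrophils to the airspaces as the second, measured by lavage at 24 hours after this dose: 6 ± 1 versus 3 ± 1 million (mean ± SD), a ratio of 2.0 with an approximate interval of 1.6 to 2.6. The plated inocula and uninfected counts should appear alongside it.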